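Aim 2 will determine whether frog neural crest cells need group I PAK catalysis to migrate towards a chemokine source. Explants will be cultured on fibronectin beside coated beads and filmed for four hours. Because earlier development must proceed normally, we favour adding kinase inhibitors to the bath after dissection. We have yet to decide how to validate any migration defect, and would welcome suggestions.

Review: This approach switches off one function of a protein that also serves as a docking site. If its own activity is what normally ends the docking, inhibition can prolong one job while abolishing the other.

Mammalian fibroblasts suggest how that could matter. Their inhibited PAK appears to pile up as a scaffold, producing excess PI3K signalling that may mask external cues. Explants affected likewise would miss the bead, and the aim would wrongly conclude that steering requires catalysis. Laboratories report mixed results even in mammalian cells, so for frog this is a possibility to test.

I would not rely on a second inhibitor or a kinase-dead construct, since either could share the gain of function. Propose first to measure phospho-AKT relative to total AKT, cortactin rings and spreading in treated and control explants. Follow with vehicle, PAK inhibitor, PI3K inhibitor and both, using chemokine and blank beads. Try 10 µM LY294002 an hour before filming, and adjust until any excess signal is suppressed with PAK still blocked. Score persistence, speed and alignment separately, as the fibroblast rescue concerns persistence.

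State that the test is uninformative if PI3K inhibition alone abolishes the response. If the response survives, make any claim for catalysis conditional on a defect that outlasts co-inhibition.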